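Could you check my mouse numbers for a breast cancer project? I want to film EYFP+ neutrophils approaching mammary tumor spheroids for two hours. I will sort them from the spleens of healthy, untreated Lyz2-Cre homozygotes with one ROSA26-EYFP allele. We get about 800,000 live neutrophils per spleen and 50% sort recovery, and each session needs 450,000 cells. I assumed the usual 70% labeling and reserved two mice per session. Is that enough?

Yes, two should do. The usual percentage becomes risky when the cells are harvested from a tumor growing in the mouse. There, neutrophil labeling can be as low as about a fifth even in Cre homozygotes, although labs differ on this and anyone doing such a harvest should check their own model. Your cells come from healthy spleens and meet the spheroids only after sorting, so the standard 60–80% range is the right one.

Your expected yield is 800,000 × 0.7 × 0.5 = 280,000 cells per donor. Dividing 450,000 by that gives 1.6, which rounds up to two. Even at 60% labeling, the pair would supply 480,000 cells.

On the day, pool the two spleens and gate live, single CD11b+ Ly6G+ cells. Set the EYFP boundary with Cre-negative splenocytes as you normally would, and collect the positives. Note the positive percentage during the first sort to confirm your estimate. Handle the cells gently and start filming promptly, since neutrophils deteriorate quickly after isolation. You can keep your reservation as it stands.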